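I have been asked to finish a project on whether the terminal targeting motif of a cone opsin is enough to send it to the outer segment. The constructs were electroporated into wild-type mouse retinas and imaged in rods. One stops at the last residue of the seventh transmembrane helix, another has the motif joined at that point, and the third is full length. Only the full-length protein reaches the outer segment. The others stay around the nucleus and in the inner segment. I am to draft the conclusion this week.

Writing "the motif is insufficient" would blame the motif for a protein that may never leave the endoplasmic reticulum (ER). Basic residues just beyond a helix help seat it in the membrane, and this cut probably removed them. Full-length opsin restores everything at once, so it cannot tell me what was missing.

I will find the first native lysine or arginine past the helix and compare four constructs: bare, motif alone, basic residue alone, and both. Rescue only with both would suggest that the junction masked the motif. A neutral residue in the same position will separate charge from spacing. Each gets a small N-terminal tag, since a fluorescent protein at the cut could conceal retention.

I will divide outer segment signal by whole-cell signal after background subtraction, average per mouse, and compare with full-length, untargeted and ER-resident references. Untargeted protein gets roughly halfway to a perfect score by default, so partial rescue may show only ER escape.

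This explanation rests on one receptor and needs testing here. My draft will say "inconclusive, possibly because the flanking basic residue is missing."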